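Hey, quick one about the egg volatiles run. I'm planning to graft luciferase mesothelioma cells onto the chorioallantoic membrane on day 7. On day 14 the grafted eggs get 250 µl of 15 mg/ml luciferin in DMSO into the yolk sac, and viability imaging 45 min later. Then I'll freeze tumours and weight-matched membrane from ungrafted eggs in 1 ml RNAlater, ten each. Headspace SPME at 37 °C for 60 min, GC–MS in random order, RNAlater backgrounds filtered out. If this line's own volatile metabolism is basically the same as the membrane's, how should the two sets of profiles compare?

Headspace GC–MS responds to anything that leaves the sample and sticks to the fibre, whatever its origin. With identical metabolism, the profiles should match only if both groups have had the same exposures, and here only grafted eggs are injected.

Luciferin itself is an unlikely source of much difference. It is involatile, and the light reaction turns over too little material to plausibly reshape metabolism in 45 minutes.

Its solvent matters far more. The 250 µl of DMSO is about 275 mg, or roughly 0.5% of the egg's contents, against trace endogenous volatiles. Distribution will be incomplete, but if luciferin reaches the tumour, DMSO will too. DMSO is detectable by SPME, and tissue can convert it to highly volatile dimethyl sulfide and to dimethyl sulfone. Even a tiny fraction of the dose would register, and RNAlater blanks contain none of it.

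The two sets should therefore separate even without any metabolic difference, with DMSO and related sulfur compounds marking the tumours. Deleting those peaks may not suffice, because solvent stress and competition on the fibre can shift others. Give control eggs the same injection, wait and imaging, or preferably take volatiles from uninjected eggs and image a separate set. The profiles should then largely overlap.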